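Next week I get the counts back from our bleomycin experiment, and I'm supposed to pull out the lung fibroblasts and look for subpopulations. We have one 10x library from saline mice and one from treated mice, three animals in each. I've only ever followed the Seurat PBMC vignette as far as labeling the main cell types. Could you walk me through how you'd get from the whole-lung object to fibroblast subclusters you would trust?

I'd clean each library, subset the fibroblasts, and repeat the vignette workflow on those alone. Run SoupX and scDblFinder per library, starting with cutoffs of over 500 genes and under 10% mitochondrial reads. Merge, cluster, and keep the Col1a1-positive fibroblast clusters, using Pdgfra as support because it can fall with activation. Exclude immune (Ptprc), epithelial (Epcam), endothelial (Pecam1), mesothelial (Msln), pericyte (Cox4i2) and smooth muscle (Myh11) clusters.

In the whole-lung object, flag genes that shift over twofold between libraries in the same direction in every major cell type. A few unrelated genes suggest an artifact, but keep coherent programs like inflammation.

On the subset, recompute 2,000 variable genes. Drop those suspects from that list, plus Cmss1, Cdk8, Gm42418 and Malat1, which sometimes split cells by library even after SoupX. Rerun scaling and PCA, then cluster on 15 to 20 PCs at resolutions from 0.2 to 0.8. Remove leftover doublet clusters and repeat. Expect alveolar (Npnt, Inmt), adventitial (Pi16, Dcn) and peribronchial (Hhip) fibroblasts, plus a Cthrc1/Postn population after bleomycin.

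Look without integration first. If every subtype splits by library, use Harmony to match them, checking that it doesn't erase the injury population.

Trust clusters that persist across resolutions and have several coherent positive markers. Be wary of those defined by low UMIs, Fos/Jun stress genes or the genes you excluded. With one pooled library per condition, treatment differences are descriptive, so confirm the key ones in the Tsukui 2020 bleomycin data and by staining individual mice.

Ask for the raw matrices as well as the filtered ones, since SoupX uses both.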